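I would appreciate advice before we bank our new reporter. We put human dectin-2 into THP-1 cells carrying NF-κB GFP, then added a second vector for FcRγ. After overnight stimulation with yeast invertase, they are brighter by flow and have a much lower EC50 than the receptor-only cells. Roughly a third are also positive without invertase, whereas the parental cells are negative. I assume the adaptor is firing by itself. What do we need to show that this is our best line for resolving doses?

The baseline appeared when you sensitized a receptor that can bind human high-mannose glycans. Your untreated wells are full of those, so recognition of the culture is my first hypothesis. Calling it spontaneous would probably overstate ligand-independent signaling.

1. Run parental, dectin-2-only, FcRγ-only and double-expressing cells together. A baseline requiring dectin-2 shows receptor dependence, but does not yet show binding.

2. Do the decisive experiment by splitting the new line into ordinary medium, 25 mM mannose and 25 mM galactose. Mannose occupies the receptor without clustering it, and galactose is the nonbinding control. Maintain them for about 48 hours, then through a 16-hour mock stimulation before flow. A brief treatment could look negative simply because GFP persists.

3. Confirm that mannose leaves an unrelated response, such as dectin-1 signaling, intact. This guards against a metabolic effect.

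4. Report a mannose-specific reduction as likely self-recognition. Support for this reading is limited, which makes your own controls important. Competition cannot distinguish serum glycans from those on the same or adjacent cells. Residual fluorescence could be incomplete blocking, lingering GFP or true spontaneous activity.

5. Hold off on calling this line the best. Brighter cells with a lower EC50 can still resolve doses less well. For this and the receptor-only line, acquire about 100,000 cells across nine or ten invertase doses spanning zero to saturation.

6. Bin GFP and calculate mutual information as H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Its maximum over dose probabilities is the channel capacity.

7. Correct the upward bias from sparse bins by resampling at several sizes N, regressing capacity on 1/N and taking the intercept. Pick a bin count on the plateau, where randomized dose labels yield almost zero bits.

8. Compare signal power, the variance of per-dose means, with noise power, the mean of per-dose variances. Extra adaptor may have raised only the noise.

For resolving doses, bank whichever line has the higher capacity.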